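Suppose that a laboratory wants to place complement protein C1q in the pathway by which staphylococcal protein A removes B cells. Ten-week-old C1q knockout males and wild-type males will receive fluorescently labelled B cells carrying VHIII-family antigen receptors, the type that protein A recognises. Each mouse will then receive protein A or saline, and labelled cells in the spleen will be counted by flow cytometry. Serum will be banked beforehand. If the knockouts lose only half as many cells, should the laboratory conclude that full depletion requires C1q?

That conclusion must wait until the animals' antibodies have been compared. Protein A binds circulating IgG and needs it to deplete B cells. C1q-deficient mice do respond weakly, but human polyclonal IgG roughly doubles their depletion, bringing it to wild-type levels with C1q still absent.

Begin with immunoassays of the banked sera for total IgG, each subclass and protein A-binding IgG. The total alone is insufficient, because equal doses of different mouse subclasses support anything from undetectable to full depletion. If the genotypes match, test a direct role by restoring C1q to knockouts or blocking it acutely in wild types. If they differ, genotype is confounded with antibody supply, and both should receive the same IgG.

1. Set up eight groups, covering protein A and vehicle in each genotype, with and without added IgG.
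2. Inject the supplemented groups intraperitoneally with 1 mg of human polyclonal IgG 24 hours before transferring the labelled cells. Never substitute monoclonal VHIII-family IgG2a, which can make the challenge rapidly fatal.
3. Four hours after transfer, inject 1 mg of endotoxin-free protein A, or vehicle, intraperitoneally.
4. Count splenic target cells 72 hours later.
5. Calculate depletion as 1 − (treated recovery / mean vehicle recovery), using vehicle mice of the same genotype and IgG condition.

A rescue does not explain the original gap. The knockouts' own antibodies might support depletion poorly, or human IgG might conceal a real contribution from C1q. Where a partial contribution matters, the first things to try are pooled wild-type mouse IgG and a submaximal protein A dose, although neither is a proven way to expose one.

If the gap survives supplementation, proceed to C1q add-back or blockade. If it closes, make no claim that C1q plays no role, and report that it is not required when this IgG is supplied.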